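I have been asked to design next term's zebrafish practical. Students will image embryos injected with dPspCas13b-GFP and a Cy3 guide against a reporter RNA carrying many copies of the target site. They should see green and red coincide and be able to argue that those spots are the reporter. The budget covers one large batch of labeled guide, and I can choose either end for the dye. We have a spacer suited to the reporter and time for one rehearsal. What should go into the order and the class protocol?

With only one batch, the dye position is the choice I most need to get right. PspCas13b guides run from a 5′ spacer to a 3′ direct repeat. Cy3 on the repeat can abolish labeling, even when that very guide works without a dye. If the dye reshapes the guide so that the protein cannot recognize it, that would explain the loss. The class could end up looking at red fluorescence with no labeled reporter at all, and our spacer would seem to be at fault.

So I will specify Cy3 on the 5′ end and a native repeat. That design labels RNA, with better signal-to-noise than an unmodified transcribed guide. Adding 2′-O-methyl 3′-phosphorothioate at the same end is also fine, but Cy3 alone is enough for our budget.

For the injections, I will prepare 5.6 µM protein with 8.4 µM guide. Each one-cell embryo gets about 1 nL, which is about 0.9 ng of protein. I will give the same mix to embryos without the reporter so that students have a negative control.

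At the rehearsal, I will measure signal-to-noise in the green channel and fix some embryos for single-molecule FISH with a far-red probe. Those images will let me confirm that the green spots are the reporter, and they can go in the handout.

The worksheet must stop students from treating every red dot as RNA. Cy3 guides produce nonspecific spots in the cytoplasm. I will have the class find green spots first, check each for red signal, and then compare with the embryos lacking the reporter. Their argument should rest on that overlap, the control and the FISH images together.

The whole batch will be ordered with 5′ Cy3, and I will write “spacer end” on the form so that next year's organizer knows why.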